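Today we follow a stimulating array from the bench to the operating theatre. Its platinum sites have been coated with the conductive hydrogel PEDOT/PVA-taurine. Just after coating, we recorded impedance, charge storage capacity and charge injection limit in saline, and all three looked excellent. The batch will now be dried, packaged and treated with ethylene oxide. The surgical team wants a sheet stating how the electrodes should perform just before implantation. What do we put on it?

Most people would copy the fabrication values, reasoning that the gas cycle is cool and the dopant is covalently bound. But you should expect drying and ethylene oxide to lower the charge injection limit, so that sheet could overstate safe charge. Checking storage capacity will not protect you, because it may initially look unchanged. You have to pulse the sterilised electrodes.

Begin before sterilisation, with a 24-hour soak in buffered saline, and record all three quantities. For the limit, apply charge-balanced biphasic pulses at a fixed phase width, say 100 microseconds. Take the voltage ending the cathodic phase and subtract the immediate access voltage. Increase the current until this polarisation reaches −0.6 V against Ag/AgCl. Multiply that current by the phase width and divide by geometric area.

Now comes the essential part. Dry, sterilise, aerate and fully rehydrate those same arrays, and measure them in exactly the same way. Take some controls through drying and rehydration alone. Average the sites within each array, calculate its after-to-before ratio, and write your expected values and tolerances from the sterilised arrays. They should still comfortably outperform bare platinum. I cannot give you a correction factor, because the evidence is thin and does not separate drying from gas exposure. Your ratios and controls let you check both size and source.

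Next, push test arrays into 0.6% agarose at 2–6 mm/s, measuring in the gel and after withdrawal. Expect little further change. Compare with the sterilised baseline, or you will blame insertion for an earlier loss. Look at the coating too, since a detaching layer can still read well, and remember that agarose can miss failures that occur in tissue. Favour low-swelling coatings, insert them dry and avoid reinserting an implant.

Finally, saline cannot establish what is safe in the body. Recheck polarisation after implantation at the pulse width you intend to use.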